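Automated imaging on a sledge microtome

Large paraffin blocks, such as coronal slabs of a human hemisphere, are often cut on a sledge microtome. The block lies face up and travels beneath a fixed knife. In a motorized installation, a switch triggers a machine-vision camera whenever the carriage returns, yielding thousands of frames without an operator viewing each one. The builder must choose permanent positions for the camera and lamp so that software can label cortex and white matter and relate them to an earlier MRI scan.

The most valuable part of this installation is an adjustable lamp bracket. An overhead camera sees through the wax and records tissue that has yet to be cut. An oblique camera and lamp fixed exactly at Brewster's angle isolate the surface, but mainly record knife tracks. Useful contrast lies a few degrees from that alignment.

Begin with a broad, uniform lamp and the camera facing each other across the block, both at arctan(n) from the normal, where n is the refractive index. For paraffin this is about 57°. Fit a telecentric lens and a polarizer that transmits the s-polarized reflection.

Cut until both cortex and white matter are exposed, and park the carriage at its trigger position. Without disturbing camera or polarizer, swing the lamp a few degrees out of alignment and aim it back at the face. Capture several offsets. Washed-out anatomy beneath heavy tracks indicates too little movement, whereas tissue visible under the wax indicates too much. Secure the bracket where contrast is best and show-through negligible. Some tracks should be tolerated, because eliminating them optically sacrifices depth selectivity.

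Only now should the labeling rules be set, using anatomical landmarks. The brighter tissue can become the darker one between exact and offset lighting, so review the rules whenever the lamp is serviced.

Image a grid in the cutting plane and fit an affine correction for foreshortening. Restrict frame alignment to translation along the carriage's travel. With the tracks oriented vertically, test both column normalization against neighboring columns and a Fourier mask that covers their band but spares the center. Add median filtering and retain the cleaner output. Register MRI to the volume in 3D before matching sections in 2D.

The contrast benefit has not been quantified, and its mechanism is unconfirmed. Validate the instrument on a spare block, looking for depth smearing in orthogonal views and agreement with stained boundaries.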